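Dear Leila,

When two measurements draw on different parts of a varied whole, the difference between the parts gets credited to whatever we were testing.

People who study DNA replication estimate an origin's strength from newly made strands at one nearby site. That site sits on the slope of a peak. A deletion that pulls it nearer the origin's key motifs raises the signal, so the shortened origin looks stronger.

Likewise, on strips that separate blood, protein recovery is highest just beside the red cells, for unknown reasons. A piece cut there makes a sample look richer than one cut farther along. In both cases, what was sampled changed along with the comparison. Now to your plan.

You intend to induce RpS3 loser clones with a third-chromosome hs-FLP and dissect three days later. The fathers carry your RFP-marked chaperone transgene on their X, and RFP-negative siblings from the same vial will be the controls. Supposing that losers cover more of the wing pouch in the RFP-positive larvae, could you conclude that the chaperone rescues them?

You could not. Your marker also selects a different part of the population, because a father's X goes only to daughters. Sex stands where position stood on the peak and the strip, and all your controls would be male.

Minute cells cover substantially less of the pouch in males, so even an inert transgene should appear to rescue. Nobody knows why. Your autosomal FLP won't remove the gap, although neutral clones lack it.

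Set up a parallel cross with matched fathers lacking the transgene, heat-shock both crosses together, sex the larvae, and compare females with females. Then score apoptosis separately, in losers within two cell diameters of winners and in clone centres. Border death doesn't detectably differ between the sexes, so use that readout to judge whether the chaperone reduces competitive killing.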